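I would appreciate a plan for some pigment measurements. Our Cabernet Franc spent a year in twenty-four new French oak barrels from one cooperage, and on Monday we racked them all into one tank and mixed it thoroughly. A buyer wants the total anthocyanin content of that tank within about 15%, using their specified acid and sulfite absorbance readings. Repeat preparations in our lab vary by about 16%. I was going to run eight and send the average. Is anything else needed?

Most people would average replicate preparations and attach a confidence interval, and that is right here.

This assay can demand dozens of barrels when a sample of them must represent an aging treatment. It subtracts sulfite-resistant color from total pigment color, and the small remainder in aged wine can vary by 30–50% between barrels. Your barrels, however, are now one mixed tank, and that tank is what the buyer is asking about. No barrel sampling error remains, and replication reduces the assay noise that is left.

Flush the sampling valve, draw the wine, and make eight independent preparations, each with its own acid and sulfite readings. Rereading one cuvette would miss the pipetting error. Calculate anthocyanins for each preparation, then report the mean ± 2.36 × s/√8, where s is their standard deviation.

At your stated repeatability, the 95% interval should be about ±13%, which meets the request. Check it against your actual scatter, name the assay, and send the result as the value for that tank.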